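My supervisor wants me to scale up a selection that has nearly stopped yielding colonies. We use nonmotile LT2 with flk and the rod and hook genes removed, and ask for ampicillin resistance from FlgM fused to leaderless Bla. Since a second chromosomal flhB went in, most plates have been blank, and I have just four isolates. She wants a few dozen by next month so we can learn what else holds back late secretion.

I should build a fliP deletion test into the scale-up and count only isolates that lose resistance as flagellar. Rarity makes these colonies look interesting, but suppressing the frequent class also enriches secY (prl) mutants, which pass the existing fusion through Sec. I will budget on losing about half, then revise that weakly supported guess as I test.

I will start dozens of independent cultures, maintain expression of the second flhB, and plate around a billion cells apiece on bile-salt agar with 15 µg/mL ampicillin, after checking that dose against the parent. Colonies of every size that survive replica plating get kept.

Those resistant without FliP need secY sequencing and a check for flgA fusions. For the rest, fliQ, fliP and fliR come before regulators. A mildly damaged pore seems to detain FliK long enough to switch FlhB with nothing built. Either losing fliK or regaining flk should then restore sensitivity. If one recessive allele dominates, I will add its wild-type gene and select again.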